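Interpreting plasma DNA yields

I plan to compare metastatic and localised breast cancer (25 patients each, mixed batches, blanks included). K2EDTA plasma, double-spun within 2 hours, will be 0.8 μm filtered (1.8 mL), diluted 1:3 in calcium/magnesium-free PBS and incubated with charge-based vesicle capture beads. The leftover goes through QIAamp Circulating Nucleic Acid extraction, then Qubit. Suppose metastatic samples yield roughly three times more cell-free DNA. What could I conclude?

You could conclude that metastatic patients have more cell-free DNA in their plasma than patients with localised disease, with about a threefold difference in the fraction left after vesicle capture, assuming the difference holds across patients and is statistically reliable.

The bead step deserves a thought because DNA is negatively charged, and some could leave with the vesicles. However, both groups receive identical treatment. Losing the same proportion from each leaves the ratio unchanged, while losing a fixed amount could enlarge an existing difference but could not create one. To produce your result from equal starting concentrations, the beads would have to leave three times as large a share behind in metastatic samples, which is much less plausible than the expected rise with disease burden. Dilution in PBS does not damage DNA, the carried-over EDTA continues to restrain nucleases, and extracting the whole leftover recovers the diluted material.

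Prompt double spinning limits DNA contamination from white cells, mixed batches keep processing differences from following disease stage, and blanks reveal reagent background.

Report the yields as nanograms recovered after vesicle capture per millilitre of original plasma, with individual values, a confidence interval and a rank-based or log-scale comparison. Qubit measures double-stranded DNA from all sources, so the increase can include both tumour and normal-cell DNA. The finding is an association between metastatic disease and higher circulating DNA.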